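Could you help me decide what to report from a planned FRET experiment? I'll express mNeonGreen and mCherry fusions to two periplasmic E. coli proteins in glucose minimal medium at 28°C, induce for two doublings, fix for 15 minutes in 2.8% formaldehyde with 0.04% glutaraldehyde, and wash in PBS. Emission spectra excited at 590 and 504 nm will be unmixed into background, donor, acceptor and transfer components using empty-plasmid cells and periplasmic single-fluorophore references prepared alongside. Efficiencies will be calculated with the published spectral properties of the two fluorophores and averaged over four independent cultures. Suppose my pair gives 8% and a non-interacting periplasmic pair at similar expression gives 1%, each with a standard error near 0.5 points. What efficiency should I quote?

Published spectral properties describe folded, mature proteins in buffer, so it is fair to ask whether they hold after export to the oxidizing periplasm. Oxidation mainly harms fluorescent proteins that misfold through stray disulfides, whereas mNeonGreen and mCherry both fold well there and shield their chromophores inside the barrel. You also measure in PBS, and your periplasmic references capture any change in spectral shape from export or fixation. Even a 10% error in the assumed constants would move 8% by only roughly 0.8 points, and a large unmixing artefact would also appear in your negative pair.

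The calculation also assumes working fluorophores. Some mCherry may be immature or damaged by fixation, but slow growth at 28°C and brief fixation limit this. It would tend to reduce transfer and would not explain the excess over a similarly expressed control.

Quote an apparent FRET efficiency of 8.0 ± 0.5% (mean ± standard error, four cultures), alongside 1.0 ± 0.5% for the non-interacting pair. You can also give the difference as 7.0 ± 0.7 percentage points. This supports specific association under your expression conditions, although, as an average over bound and unbound molecules, it should not be converted into a distance.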